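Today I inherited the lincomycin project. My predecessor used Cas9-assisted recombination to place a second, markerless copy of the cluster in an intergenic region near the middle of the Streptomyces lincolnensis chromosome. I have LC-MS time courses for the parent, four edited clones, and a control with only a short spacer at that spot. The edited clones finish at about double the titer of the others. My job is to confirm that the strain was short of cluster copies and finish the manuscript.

Most people would start with RT-qPCR, and I am tempted too. But what would more transcript tell me? Two copies could give more, and so could one copy in a more favorable region. Using Cas9 instead of an integrase does not change the fact that this edit altered number and context together. The spacer controls only for disturbing the site, and the neat doubling could arise either way.

What I really need is a strain with its sole cluster at the new position.

First, I will delete the native cluster and confirm by LC-MS that lincomycin disappears. The deletion should cover everything in the insert if possible, or leftover resistance and regulatory genes will end up in two copies.

Second, I will put the same insert at the same spot in both the deletion strain and the parent. I don't know which strain it was cloned from, so I must sequence it.

Third, I will confirm position and copy number with junction sequencing and a pulsed-field Southern blot.

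Fourth, I will ferment several independent clones of each type alongside the parent and spacer control, comparing distributions without picking winners.

Fifth comes the comparison that decides the paper. With E for the spacer control's titer, R for the relocated copy and D for two copies, R − E is the effect of moving and D − R is the effect of also having the original. If R stays at E while D is higher, dosage is supported. If R reaches D, moving is enough, though precursors might be capping both. Anything in between suggests a share for each.

Sixth, I can run the transcript time course on biosynthetic, regulatory and resistance genes as supporting evidence.

I should not assume that location wins. Support for it in native producers is slim and labs' results vary, so I have to check this strain. For now, the draft will say that the insertion raised titer through copy number, context or both.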